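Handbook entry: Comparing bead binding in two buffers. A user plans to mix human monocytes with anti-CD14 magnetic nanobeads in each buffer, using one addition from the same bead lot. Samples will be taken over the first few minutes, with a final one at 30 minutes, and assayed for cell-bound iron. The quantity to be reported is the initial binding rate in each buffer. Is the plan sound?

The usual approach is a single incubation, and its flaw is that the final plateau can be mistaken for capacity. With some nanobeads on antigen-rich cells, binding levels off well short of the attainable load despite a large bead excess, so capacity work calls for further rounds. This plan asks for the initial rate, which is measured before any plateau, and one incubation is the right design.

1. Match cell number, bead concentration, temperature and mixing between buffers, since these can affect the rate.
2. Start with unlabelled cells and add beads once, so that every curve begins on an empty surface.
3. Take several early samples, diluting and washing each promptly and identically, so that the sampling times are comparable.
4. Subtract the signal from antigen-negative cells in each buffer, because background binding and pelleted aggregates also contribute iron.
5. Fit the early straight portion only. Leave out the 30-minute point if the curve has bent by then, since it would lower the slope.

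The plan is sound. Run it and compare the initial slopes.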